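Dear student,

Comparing group B Streptococcus isolates with a popular laboratory strain, you might rashly decide that they overexpress the gene nanR. In fact the reference is the oddity. It is easy to manipulate because it lacks a DNA-destroying system, and that system also raises nanR expression.

Vibrio fischeri researchers remove a polysaccharide gene so that cultures pipette nicely, and can then see a regulator repress a promoter that it otherwise hardly touches. That effect is unexplained, but the pattern is shared: a strain favoured for handling differs in more than handling. Now to your project.

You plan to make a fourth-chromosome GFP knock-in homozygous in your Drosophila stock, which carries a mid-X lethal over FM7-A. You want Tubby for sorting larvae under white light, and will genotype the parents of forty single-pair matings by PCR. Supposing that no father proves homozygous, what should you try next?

Your handy strain is the balancer. Just as the isolates or the regulator get credit for the background's behaviour, your knock-in would be accused of killing males, and you might remake a perfectly good allele.

What no analogy could tell you is that FM7-A is an X;4 translocation. Its rDNA and indispensable X tip are attached to an unmarked fourth chromosome. Every father in your stock is a balancer male and needs that fourth, so another forty pairs won't help.

Since you want Tubby, cross in the free duplication Dp(1;f)1187, which provides the tip separately and rescues these males, and then select homozygotes again. If you can sort by fluorescence instead, rebalance over a distinguishably fluorescent FM7c before fixing the knock-in. I would start one of these routes now.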